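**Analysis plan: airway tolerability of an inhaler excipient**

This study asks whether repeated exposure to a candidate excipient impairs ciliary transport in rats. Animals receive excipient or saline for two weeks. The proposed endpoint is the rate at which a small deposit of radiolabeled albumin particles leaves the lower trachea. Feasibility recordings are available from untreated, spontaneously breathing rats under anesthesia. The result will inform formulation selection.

Spontaneous breathing during imaging could make a damaging excipient appear tolerable, because exhalation moves particles even without functioning cilia. This contribution grows when cilia fail, which rules out a uniform correction.

Particles will therefore be deposited and imaged directly after euthanasia, with rats horizontal at 37°C. The primary outcome will be the treated group's initial clearance slope as a percentage of the saline group's.

Support comes largely from mice and is inconsistent between laboratories. We will first verify that healthy rats preserve most clearance after death and that deciliated rats show virtually none.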